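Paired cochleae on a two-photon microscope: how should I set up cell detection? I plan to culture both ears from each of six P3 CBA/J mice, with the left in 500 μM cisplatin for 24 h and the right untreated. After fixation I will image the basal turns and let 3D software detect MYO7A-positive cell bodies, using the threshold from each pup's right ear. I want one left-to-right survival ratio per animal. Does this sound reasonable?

Keep the pairing, but change what the software detects. A day of 500 μM cisplatin leaves nearly all basal hair cells present in neonatal mouse explants while their MYO7A becomes barely detectable. The change is in the tissue, so it will be there on any microscope. A threshold taken from the bright right ear will reject surviving cells in the left, and all six pairs will agree on a loss that has not occurred.

Add 0.25 μM phalloidin during the secondary incubation for 1–3 h, and counterstain with Hoechst. Image deep enough to cover both the bundles and the hair cell nuclei. Locate hair cells from their actin structure, then accept each one that has an intact nucleus in the hair cell layer. Use side views to keep supporting cell nuclei out of the count. You can record MYO7A at high gain as a separate measurement, but remove it from the acceptance rule.

Count a matched 100 μm of basal turn in both ears, and use left structural count divided by right structural count as each pup's ratio.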